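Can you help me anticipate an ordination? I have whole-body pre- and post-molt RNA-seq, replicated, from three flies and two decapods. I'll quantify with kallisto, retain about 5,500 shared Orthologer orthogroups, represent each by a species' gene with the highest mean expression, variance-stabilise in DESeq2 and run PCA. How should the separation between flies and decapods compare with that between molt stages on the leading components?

PCA finds the directions carrying the most variance, so it favours differences that are large and spread over many genes. Variance stabilisation puts expression on a roughly logarithmic scale but leaves species differences intact. Flies and decapods have been separate for roughly 500 million years, and their whole bodies differ in tissue composition and in baseline expression across thousands of orthogroups. Molting strongly changes a smaller set, including cuticle, chitin and ecdysone-response genes, and only part of that response is shared across species.

Could choosing the most highly expressed gene manufacture the pattern? It will sometimes pair different paralogues across species or miss a stage-specific copy. However, the same gene represents both stages within each species, and single-copy orthogroups involve no choice at all. To reverse the ranking, the rule would have to create most of the lineage difference or discard a shared molt response large enough to rival it. Neither is plausible against such widespread divergence, so I would keep the rule.

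Expect the separation between flies and decapods to be much larger than that between stages, most likely defining PC1. The next components will probably distinguish species within those groups, since five species can occupy up to four such axes. Replicates should cluster closely, with pre- and post-molt samples forming smaller offsets within each species, and any common molt axis appearing on a later component.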